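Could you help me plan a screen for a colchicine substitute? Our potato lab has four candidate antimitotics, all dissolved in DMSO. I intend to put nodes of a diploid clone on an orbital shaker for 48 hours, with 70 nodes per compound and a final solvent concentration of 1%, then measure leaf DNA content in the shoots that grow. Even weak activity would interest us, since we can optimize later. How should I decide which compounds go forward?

The usual rule is to call any compound that gives a tetraploid a hit, but this assumes that the procedure alone gives none. Nodes agitated in liquid with solvent can produce tetraploid and mixoploid shoots without an antimitotic, so an inert compound could pass as weakly active. The evidence for this is limited, and you will have to find out whether your clone does it.

Add a fifth group of 70 nodes in 1% DMSO alone, shaken on the same days and subcultured on the same schedule. Check the untreated clone for existing mixoploidy as well. Run one shoot from every surviving node through the cytometer, including the whole fifth group, and tally mixoploids apart from tetraploids.

Score each compound as its tetraploids per starting node minus the same fraction for DMSO alone. Attach a confidence interval and apply Fisher's exact test. Advance compounds that clearly beat the solvent. Retest doubtful ones at several concentrations, where a yield that climbs with dose would support real activity.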